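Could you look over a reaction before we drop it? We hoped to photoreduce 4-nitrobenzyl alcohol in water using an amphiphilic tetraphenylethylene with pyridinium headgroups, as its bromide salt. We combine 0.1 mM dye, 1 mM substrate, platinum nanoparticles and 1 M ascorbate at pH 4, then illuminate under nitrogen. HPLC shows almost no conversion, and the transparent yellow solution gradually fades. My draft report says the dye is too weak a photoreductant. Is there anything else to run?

That report would blame the dye's reducing power when you may never have tested its active form. A flexible dye like yours wastes excitation through molecular motion until it aggregates. High ionic strength does not guarantee assembly: bromide is poor at inducing it, and excess ascorbate can keep the dye dissolved.

1. Titrate sodium iodide into 0.1 mM dye in your actual ascorbate medium, covering zero to about 50 mM. This charge-diffuse anion pairs with cationic headgroups and joins the aggregate. Find where fluorescence quantum yield rises and levels off, and confirm particles by microscopy. Check again with substrate present, since it may quench emission.

2. Combine dye, donor, substrate and platinum, then add iodide to the plateau concentration. A starting recipe is 3 nm platinum particles at about 8 µM platinum, with 25 µL of 1 M sodium iodide per millilitre of final mixture. Do not omit iodide for fear of poisoning the metal, as platinum can still evolve hydrogen in its presence.

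3. Mix quickly at room temperature, and treat every vial alike. Avoid heating and slow cooling, which can give larger crystals with roughly a tenth of the activity. Brightness alone will not reveal the size of that loss.

4. Purge with nitrogen and stir under white light at 100 mW/cm². Follow conversion by HPLC, and sample the headspace because hydrogen formation may compete.

5. Run a matched vial with water replacing the salt solution, plus dark and dye-free vials containing iodide.

6. Filter a reacted suspension. Resuspend the solid in fresh medium with iodide, supply both fractions with substrate, and illuminate again. Activity should stay with the solid.

The amounts and the annealing penalty come from hydrogen evolution with one dye family, so your titration and controls must establish whether they transfer. Question the reducing power if confirmed aggregates also fail.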